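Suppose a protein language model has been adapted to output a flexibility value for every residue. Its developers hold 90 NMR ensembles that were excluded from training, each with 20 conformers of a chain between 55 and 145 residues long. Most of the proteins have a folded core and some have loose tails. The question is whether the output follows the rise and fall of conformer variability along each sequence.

The appropriate test follows from how that variability arises.

Conformers are calculated to satisfy experimental restraints, and they diverge where the chain moves or restraints are scarce. A global fit also counts the swinging of internally rigid segments. To isolate local variation, superpose sliding ten-residue windows and average each residue's RMSD over all windows covering it.

Helices and strands are held by regular hydrogen bonds, while loops are generally less constrained. Thus, approximately,

RMSD = mean for the secondary structure class + residue-specific remainder.

Knowing only the first term already produces a positive correlation. That term varies inside the folded core, so removing the effects of disorder and terminal distance leaves it standing. The score to beat is therefore whatever class recognition earns.

To measure that with the same information the model has, predict classes from sequence with PSIPRED and set helix = 1, strand = 2 and coil = 3. Only their order is meaningful, which calls for Spearman's ρ. Three values create many ties, so calculate Pearson's correlation on averaged ranks. Score a disorder predictor and DynaMine (as 1−S²) alongside.

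Proteins differ in difficulty, so pair the scores within each:

d = ρ(model) − ρ(class rule).

Report median correlations and median d, and require a Wilcoxon signed-rank test to support a positive shift. This is the decisive result. Any partial correlation must likewise control for class.

Because restraint coverage affects the target, perfect agreement is unrealistic. Score CABSflex from one conformer per protein for an upper reference, anticipating roughly 0.7. Give the fractions reaching 0.6, which is very good, and 0.7, which is excellent. Evidence for these landmarks is thin beyond small, mostly folded chains, so rerun the simulator for other sets.

Disulfides and cofactors can alter flexibility, so look for them where ρ is strongly negative. Methods may also fail on different proteins, so compare them individually and cross-validate any combination. Finally, ranks establish neither amplitudes nor timescales, which need evidence such as relaxation data.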